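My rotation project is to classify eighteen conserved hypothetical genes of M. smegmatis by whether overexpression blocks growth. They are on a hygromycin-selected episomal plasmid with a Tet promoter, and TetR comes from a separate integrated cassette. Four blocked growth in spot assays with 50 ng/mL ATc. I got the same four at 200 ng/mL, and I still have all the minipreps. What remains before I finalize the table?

You still need to transform all eighteen plasmids into cells that have no TetR. Agreement between two ATc doses does not show that repression was fully lifted. Induced expression can level off below the amount of protein needed for inhibition, even when the repressor is weakly expressed.

Electroporate equal DNA amounts into a single batch of repressor-free cells, alongside empty vector, a known inhibitor, and a no-DNA control. Put the same minipreps into the TetR strain without ATc, where normal yields exclude bad DNA. Plate dilutions on hygromycin and divide each construct's colonies per microgram by those of empty vector in that host.

Inhibitors tend to fall to about 0.001 or lower, whereas other constructs can lose about tenfold. Begin with a cutoff of 0.01. The evidence behind it is narrow, so adjust it to the scatter among independent repeats.

List a gene as inhibitory if either assay is reproducibly positive. If it passes both and its repressor-free transformants grow normally, sequence their promoter and insert before entering "non-inhibitory at the expression achieved."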